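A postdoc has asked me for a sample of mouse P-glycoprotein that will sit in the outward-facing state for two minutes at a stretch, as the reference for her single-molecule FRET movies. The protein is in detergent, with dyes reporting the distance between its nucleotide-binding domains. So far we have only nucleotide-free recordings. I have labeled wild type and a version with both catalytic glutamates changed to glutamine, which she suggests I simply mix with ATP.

She needs persistence, and the mutant's closed structure speaks only to abundance. This substitution holds some transporters shut for tens of minutes and does nothing for the dwell of others. Vanadate is no sure thing either, and the evidence on how well it closes this protein conflicts. I will have to try both.

I will give 5 mM Mg-ATP and saturating substrate to the mutant, plain wild type, and wild type plus 1 mM orthovanadate. Fifteen minutes of incubation is a guess, so I will watch fresh fields for a plateau, with ligands always present.

Dim illumination and frames of 300 ms or longer should help me see beyond the untrapped dwell. After reporting and setting aside molecules that never close, I will measure occupancy and closed dwells. Irreversible losses give k_bleach, and then 1/τ_closed = 1/τ_observed − k_bleach.

For half the molecules to last two minutes, τ_closed must exceed about 175 seconds. She gets whichever trap reaches that and clearly beats plain wild type. Otherwise, she will have to work with closed segments.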